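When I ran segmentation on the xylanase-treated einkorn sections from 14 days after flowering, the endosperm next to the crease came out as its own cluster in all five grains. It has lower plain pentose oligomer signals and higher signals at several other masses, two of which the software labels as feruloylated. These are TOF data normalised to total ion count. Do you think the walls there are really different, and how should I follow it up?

The walls could well be different, since the crease region contains transfer cells with specialised walls, and five grains out of five is convincing for the pattern. However, these data don't yet show more ferulate. Young wheat arabinoxylan can be heavily acetylated, which could explain both changes: acetylation depletes plain oligomers and gives peaks whose M+2 isotopes overlap feruloylated ones. Glucuronic acid and ferulate also add nearly the same mass (176.032 and 176.047 Da), which routine TOF can't separate. Total ion count normalisation can also make pentose signals fall simply because other peaks rise.

I'd follow it up in this order:

1. Reopen the data without normalisation and compare mean regional spectra, treating each grain as one replicate. If the pentose drop disappears, it was probably a scaling effect. Check for acetylation by looking for 42 Da ladders and stronger peaks 2 Da below your two labels. Overlay the cluster on the optical image to check whether it includes the nucellar projection.
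2. Image adjacent sections with no enzyme. The crease is rich in soluble sugars and fructans during filling, and peaks that persist aren't xylanase products. An 80% ethanol wash before digestion should reduce them. Spray an oligosaccharide standard in the same run to reveal local suppression.
3. Test the two labels. If you see ladders, image adjacent sections with xylanase plus an acetylxylan esterase that spares ferulate, and see whether the labelled peaks persist once the ladders are gone. Then dissect and digest the region. Treat half with 0.1 M NaOH for two hours at room temperature, then desalt and run both halves. Survival points to glucuronic acid, while loss indicates either ester. Confirm ferulate by MS/MS, preferably after LC.
4. Check the walls independently. UV autofluorescence that shifts from blue to green with ammonia supports ferulate esters. Strong LM11 labelling where the pentose signals are weak suggests that xylan is present but poorly digested or detected.

If the difference holds, pool dissected crease and outer cheek endosperm separately, with at least three biological replicates, and measure alkali-released ferulate and acetate relative to arabinose plus xylose. That distinguishes more heavily esterified xylan from simply more wall, and works even if the peaks stay ambiguous. Until then, I'd describe it as a region with a reproducibly distinct spectral profile.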